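Dear colleague,

Split-luciferase assays are meant to tell you how much tagged protein a batch of delivery particles contains, by turning the tag into light. Unfortunately, particles without tags give some signal too, possibly through weak activation of the detection enzyme. No number of buffer blanks will expose it.

Fly researchers have a related difficulty. The Gal4 driver that turns on their chosen gene in muscle can itself alter signalling from nerve to muscle, and nobody knows how. Against wild type, the gene looks responsible. Both groups need to measure their delivery system alone, which brings me to your plan.

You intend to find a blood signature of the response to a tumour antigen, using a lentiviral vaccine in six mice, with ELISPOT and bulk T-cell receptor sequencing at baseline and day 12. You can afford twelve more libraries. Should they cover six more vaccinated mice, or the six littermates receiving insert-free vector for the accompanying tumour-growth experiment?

Your present comparison changes the message and the messenger together, so whatever the messenger provokes will enter your signature. Think of the vector as your untagged particle or driver, and the baseline bleed as your buffer or wild type. More vaccinated mice could simply make you surer of a signature that appears without any tumour antigen.

Please don't take reassurance from ELISPOT. Even when it overwhelmingly favours the antigen, empty vector can lower blood diversity about as much as vaccine, roughly tenfold. Other particle proteins or producer-cell residues may contribute, though the cause is uncertain and the evidence narrow.

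I would sequence the littermates at both times, after confirming that production, dose, route and schedule match, and that the groups do not differ in tumour exposure before the second bleed. Downsample to a common depth and compare each mouse's log fold change between groups. If diversity falls equally, your vaccine hasn't necessarily failed. Compare the summed frequency of clones above 1%, and build your candidate signature from any excess there and from V/J biases that recur in vaccinated mice but not in their littermates.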